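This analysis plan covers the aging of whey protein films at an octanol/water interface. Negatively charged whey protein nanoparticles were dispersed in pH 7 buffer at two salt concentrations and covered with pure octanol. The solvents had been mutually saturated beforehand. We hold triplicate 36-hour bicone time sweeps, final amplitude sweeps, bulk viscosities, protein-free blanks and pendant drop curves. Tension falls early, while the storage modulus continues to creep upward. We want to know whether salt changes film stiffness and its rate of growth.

A modulus that keeps rising can reflect sediment when dense particles are suspended in the upper oil. Water dissolving in octanol can aggregate such particles and send them down onto the interface, and presaturation may aggravate this. In our cell, the octanol was added pure and the protein is in the water below. Any aggregates large enough to settle will move away from the interface. We will therefore analyze the full records as film aging, without a settling series, and accept presaturation as the usual way to limit solvent transfer.

1. We will compare each torque record with its blank and the instrument's lower limit. Readings indistinguishable from either will be marked as below detection.

2. We will correct for drag from both liquids, using the measured bulk viscosities, to obtain interfacial storage and loss moduli.

3. We will locate the linear range in each amplitude sweep and confirm that it includes the strain used during aging. Runs that fail this check will be repeated at lower strain.

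4. We will define time zero as the moment the oil was added. For each run, we will extract the storage modulus at 12, 24 and 36 hours, along with its slope over the final 12 hours.

5. We will calculate surface pressure as blank tension minus sample tension and plot it beside the modulus. Stiffening after the tension has nearly stabilized is common in protein films and is consistent with rearrangement and bonding within the adsorbed layer.

6. We will compare the salt conditions using the 36-hour modulus and the final slope. Each separate filling of the cell counts as one replicate, and we will show individual values with confidence intervals for the differences.

7. We will report each modulus as a film property at a stated age, since the curves have not reached equilibrium.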